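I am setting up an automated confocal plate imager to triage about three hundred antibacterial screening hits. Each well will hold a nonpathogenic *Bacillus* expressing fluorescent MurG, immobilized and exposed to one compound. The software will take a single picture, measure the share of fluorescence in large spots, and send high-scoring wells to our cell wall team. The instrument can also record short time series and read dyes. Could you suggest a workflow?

Base the triage on MreB movement, using the instrument's time series. In *B. subtilis*, the ionophore valinomycin produces large MurG spots, just as the lipid II binders vancomycin and nisin do. Only the latter two stop wall synthesis, and automating the spot measurement will not remove that overlap.

1. Find a dose of each hit that reduces growth by 50–70% without lysis. Treat exponential cells at an OD600 of 0.3. Mueller-Hinton broth at 30°C is a workable choice.
2. Put references on every plate, starting from 0.5 µg/mL vancomycin, 0.8 µg/mL nisin and 10 µg/mL valinomycin. Grow the valinomycin cells with 300 mM KCl, and include untreated wells in both media.
3. Image a GFP-MreB strain after 10 and 30 minutes, staggering additions to keep exposure times equal. Each time, collect two frames 30 seconds apart, align the cells and overlay the frames.
4. Exclude clustered and detached MreB, since ionophores can cause both. Score whether the remaining membrane spots shift. Before trusting the software, verify that it reports motion in untreated and valinomycin wells and arrest with vancomycin and nisin.
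5. Assess depolarization in parallel with GFP-MinD and with 1 µM DiSC3(5) in 1% DMSO. You need both because certain drugs disturb MinD without depolarizing.
6. If you want MurG as supporting evidence, first score the references blind, adding CCCP to see whether it behaves like valinomycin. Try three categories: small foci persisting, as with valinomycin; small foci lost, as with vancomycin; and cytosolic signal, as with nisin. Your optics and expression level may blur these distinctions, and valinomycin's small foci fade with time, so do this before the full run.

Hold back wells with no scoreable MreB for retesting. Route depolarizers with moving MreB to membrane studies, and send compounds that arrest MreB to the wall team, whether or not they also depolarize.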